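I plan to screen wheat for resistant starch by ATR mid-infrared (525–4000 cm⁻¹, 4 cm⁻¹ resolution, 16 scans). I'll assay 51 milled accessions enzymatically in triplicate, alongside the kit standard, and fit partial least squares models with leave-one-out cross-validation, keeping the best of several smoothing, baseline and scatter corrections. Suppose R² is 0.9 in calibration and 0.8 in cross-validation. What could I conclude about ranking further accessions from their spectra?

With hundreds of spectral variables and 51 samples, could the fit be chance? The calibration R² alone could be, but chance correlations rarely predict an omitted accession. PLS also compresses these strongly correlated variables into a few components, and a model fitting only noise would give a cross-validated R² near or below zero. Choosing the best preprocessing adds some optimism, but several closely related corrections should gain roughly a few hundredths, far too little to manufacture 0.8.

A cross-validated R² of 0.8 corresponds to a correlation of about 0.9 with the enzymatic values and a prediction error of roughly 0.45 times the standard deviation among accessions. Expect slightly larger errors on new material. That separates high from low well, although accessions with similar contents will often swap places.

The spectra should therefore give a useful ranking of further, comparable wheat accessions, milled and scanned the same way and within the calibrated range. Use them to sort high, middle and low resistant starch, and use the enzymatic assay for exact values on the shortlist.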